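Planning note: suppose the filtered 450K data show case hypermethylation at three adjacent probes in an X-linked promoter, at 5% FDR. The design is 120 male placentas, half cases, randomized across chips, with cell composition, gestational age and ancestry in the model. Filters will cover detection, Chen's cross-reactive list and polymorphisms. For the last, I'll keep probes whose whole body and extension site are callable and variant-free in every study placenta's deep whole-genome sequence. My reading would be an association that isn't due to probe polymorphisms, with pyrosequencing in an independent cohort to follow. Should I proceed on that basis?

Three adjacent probes moving together make an isolated probe failure unlikely, although a shared haplotype could disturb all three. The sequencing filter closes that route: every probe body and extension site must be callable and variant-free in every placenta, which covers rare variants as well as common ones. A more distant variant that alters methylation would still produce a real methylation difference. Randomization deals with systematic chip effects, and any cross-hybridization missed by the list is unlikely to survive pyrosequencing.

What else would give me exactly this result? A male placenta has one active X, on which many promoters are nearly unmethylated. Maternal decidua or blood brings an inactive X, on which many of those promoters are methylated. If maternal DNA reads around 40% methylated and supplies a tenth of the X copies, it adds about four percentage points to a near-zero baseline. Because maternal cells have two X chromosomes, that takes only about 5% of cells. If case placentas carry more maternal tissue through pathology or sampling, adjacent probes would rise together, and pyrosequencing in another cohort could reproduce the rise.

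The cell composition term may absorb some of this, but placental cell estimates do not generally distinguish maternal from fetal origin. Nor does the variant filter help, since mother and son can have identical sequence at these probes. I do not know that admixture differs between groups, but nothing stated excludes it.

Had I seen nothing, the strict filter might have removed informative probes, or extra maternal DNA in controls might have masked a difference. The first only limits coverage, while the second points to the same unmeasured quantity.

I would proceed with the polymorphism reading and add one check before pyrosequencing. Estimate maternal contribution from the existing arrays, using other X promoters normally methylated on the inactive X, and include it in the model. If the effect holds, go ahead with replication. If it disappears into a shared X-wide rise, treat it as probable maternal admixture and do not pursue this promoter.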